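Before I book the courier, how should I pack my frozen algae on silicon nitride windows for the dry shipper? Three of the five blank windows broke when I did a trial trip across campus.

Hold each window by its frame in its own slot, with nothing touching the membrane, and then immobilize every layer of packaging. Rattling is the likeliest cause of your breakages, so I'd book only after another trial.

Use a cryo grid box for TEM-sized frames or a slotted holder matched to larger ones. Ask the receiving lab first, since they may lend you one. Avoid gel boxes and adhesives, which become unreliable when cold. Secure the lid, put the holder in a vented tube, and wedge it with precooled foam or crumpled foil. Pad the canister too, so it cannot swing. Never seal the tubes or shipper airtight, because trapped liquid nitrogen can burst them.

Charge the shipper fully, usually for 24 hours, and pour off the free liquid, which can slosh against membranes. Load with precooled tools, drain the holders, and transfer quickly. Ship it upright in its padded outer case.

For the trial, inspect blanks after freezing, after loading and after the trip. Breaks at freezing call for better blotting and plunging edge first, while breaks at loading suggest tweezer pressure or tight slots. If well-secured windows still fail in transit, use smaller or thicker membranes, such as 500 nm, if your measurement allows.

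Send twice as many as you need, early in the week, and keep a reserve at home.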